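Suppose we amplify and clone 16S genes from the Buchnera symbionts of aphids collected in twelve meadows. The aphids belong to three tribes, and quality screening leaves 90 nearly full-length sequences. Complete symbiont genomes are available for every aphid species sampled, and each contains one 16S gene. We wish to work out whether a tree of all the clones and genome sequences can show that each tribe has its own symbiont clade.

Begin by counting the 16S copies a clone could have come from. Each clone captures one, so the distance between two clones reflects divergence between their strains and, if they represent different copy types, divergence between those types. That second contribution can scatter one symbiont across a tree, and removing it requires analyzing each type separately. Here each genome offers only one gene, so the contribution vanishes and there is nothing to sort. We therefore align all the sequences together, infer trees as usual, and compare the consistently recovered clades with aphid tribe.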